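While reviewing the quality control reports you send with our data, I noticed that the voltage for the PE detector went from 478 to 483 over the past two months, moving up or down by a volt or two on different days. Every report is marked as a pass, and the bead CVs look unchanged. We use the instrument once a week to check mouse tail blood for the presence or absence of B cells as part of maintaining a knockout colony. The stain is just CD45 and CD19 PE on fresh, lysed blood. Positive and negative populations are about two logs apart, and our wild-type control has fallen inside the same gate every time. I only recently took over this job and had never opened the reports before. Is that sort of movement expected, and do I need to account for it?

Yes, that movement is expected, and you don't need to account for it. Daily quality control adjusts the voltage slightly to keep the beads at the same brightness, and five volts over two months, with passing reports and unchanged CVs, indicates a stable instrument. It is far too small to affect a call between populations two logs apart.

Keep your current settings and gate, and continue running the wild-type control each week, since it checks both the stain and the instrument. Just let us know if a report fails or that control starts drifting out of its gate.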